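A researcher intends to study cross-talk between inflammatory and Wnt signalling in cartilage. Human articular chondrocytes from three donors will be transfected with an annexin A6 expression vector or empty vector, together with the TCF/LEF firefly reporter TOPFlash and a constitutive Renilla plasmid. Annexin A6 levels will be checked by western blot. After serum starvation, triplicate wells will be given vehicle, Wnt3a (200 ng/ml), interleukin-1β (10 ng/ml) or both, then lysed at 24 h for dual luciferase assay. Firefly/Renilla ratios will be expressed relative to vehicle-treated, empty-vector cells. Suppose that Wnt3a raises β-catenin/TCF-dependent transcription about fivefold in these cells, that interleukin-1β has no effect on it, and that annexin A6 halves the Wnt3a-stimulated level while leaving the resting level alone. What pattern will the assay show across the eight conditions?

The obvious reading is that normalized TOPFlash activity will follow TCF-dependent transcription, rising with Wnt3a and rising less when annexin A6 is overexpressed.

This could be undone if a treatment altered luciferase output independently of the TCF/LEF sites, which a mutated-site FOPFlash reporter would reveal. However, general changes in transcription, cell number or transfection affect both luciferases and largely cancel in the ratio. An artefact would need a substantial selective effect on one promoter, and nothing here points to one. It should also shift the wells without Wnt3a, so the interleukin-only and annexin-only conditions already provide a check. A modest baseline shift would not resemble fivefold induction or a halving confined to stimulated cells.

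The straightforward pattern therefore holds. Empty-vector cells should give about 1 with vehicle, 5 with Wnt3a, 1 with interleukin-1β and 5 with both. Annexin A6 cells should give about 1 with vehicle, 2.5 with Wnt3a, 1 with interleukin-1β and 2.5 with both.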